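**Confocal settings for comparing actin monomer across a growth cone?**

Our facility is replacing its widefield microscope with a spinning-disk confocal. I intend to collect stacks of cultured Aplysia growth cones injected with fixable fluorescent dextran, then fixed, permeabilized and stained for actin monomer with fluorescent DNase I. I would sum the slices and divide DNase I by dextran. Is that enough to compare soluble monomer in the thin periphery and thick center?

**Best answer:** Add a sister coverslip extracted alive with detergent, with filaments stabilized, before fixation. In cultured Aplysia growth cones, extraction removes most peripheral staining but proportionally less central staining. Neither optical sectioning nor dextran identifies that remainder, whose source is unsettled.

Stain and image both coverslips identically, subtract background, and divide mean extracted by mean fixed-first intensity in each region. Small or equal fractions let you keep your ratio. Otherwise, report them beside it, and test longer extraction and overlap with a detergent-resistant mitochondrial marker before correcting anything.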